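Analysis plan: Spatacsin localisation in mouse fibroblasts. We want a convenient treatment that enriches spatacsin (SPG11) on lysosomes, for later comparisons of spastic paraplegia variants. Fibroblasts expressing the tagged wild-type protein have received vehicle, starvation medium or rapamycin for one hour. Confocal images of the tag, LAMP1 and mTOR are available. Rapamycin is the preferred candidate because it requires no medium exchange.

We will first classify treatments by mTOR location, because shared kinase inhibition does not make them interchangeable. Starvation frees lysosomes of mTORC1, whereas rapamycin can retain it and may thereby exclude spatacsin. Our working prediction is therefore that rapamycin lowers recruitment below vehicle. That direction rests on HeLa cells and needs checking in fibroblasts. Within each replicate, we will divide mean lysosomal puncta per cell by the vehicle mean, using a common threshold and including empty cells. If only starvation gives ratios above one, we will adopt it for enrichment.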